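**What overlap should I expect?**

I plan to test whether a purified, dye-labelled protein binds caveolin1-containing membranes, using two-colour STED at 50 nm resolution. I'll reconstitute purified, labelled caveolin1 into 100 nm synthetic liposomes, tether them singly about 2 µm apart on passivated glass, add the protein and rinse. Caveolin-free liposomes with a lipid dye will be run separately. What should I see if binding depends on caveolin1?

**Best answer**

Inferring binding from coincident spots can go wrong when a second structure sits too close to distinguish, and lends its signal to the first. In cells, caveolae often adjoin clathrin coats, so a clathrin-associated protein can look caveolar even against randomized coordinates. There you would need a clathrin channel.

That error requires a neighbour, and your preparation supplies none. Purified ingredients bring no clathrin coats, and the next liposome is about forty times your resolution away.

Go ahead with two colours. Score each liposome for protein signal within about 75 nm of its centre. If binding depends on caveolin1 and survives rinsing, expect more occupied liposomes than in the caveolin-free sample, and more overlap than chance gives. The percentage will depend on affinity and concentration.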